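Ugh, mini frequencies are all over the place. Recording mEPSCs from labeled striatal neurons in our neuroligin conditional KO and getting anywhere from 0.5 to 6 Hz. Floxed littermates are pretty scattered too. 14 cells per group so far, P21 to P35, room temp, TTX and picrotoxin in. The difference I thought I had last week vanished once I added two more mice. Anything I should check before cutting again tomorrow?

That spread is plausible for striatum, and with scattered controls too, your recordings may be fine. An effect that vanishes with two more mice was probably animal-to-animal noise, so you don't yet have evidence either way.

Tonight, plot frequency by mouse, age and recording location. P21 to P35 spans ongoing synapse maturation, and dorsal striatum and accumbens shouldn't be pooled. Check cell identity too. Unless your label separates D1 from D2 neurons, you're mixing populations that can differ in mini frequency and in their response to neuroligin loss. Also confirm that you're selecting equivalent cells in the Cre-negative littermates.

Next, plot frequency against RMS noise and series resistance, since small events disappear in poorer recordings. Reanalyze blind with one threshold, around three to four times a typical RMS noise level, and inspect the highest and lowest cells by eye.

Tomorrow, stick to one subregion and start narrowing to something like P28 to P35, with littermates interleaved. Hold at −70 mV, wait five minutes after break-in, and record for at least five, longer for slow cells. Reject cells with access above 25 megaohms or more than 20% drift.

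Fix your sample size now. Six to eight mice per genotype with three or four cells each is a reasonable start, analyzed as mouse means or with a mixed model.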